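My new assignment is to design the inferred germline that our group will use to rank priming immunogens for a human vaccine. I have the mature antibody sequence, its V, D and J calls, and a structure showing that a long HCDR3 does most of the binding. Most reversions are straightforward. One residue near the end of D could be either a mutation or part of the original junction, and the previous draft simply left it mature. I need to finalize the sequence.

What does this construct have to represent? It stands for B cells in future vaccinees, each of whom recombines independently. Even a perfect reconstruction of our donor's ancestor could be unusual among them. Leaving the residue mature is no safer, since it may supply binding that their precursors lack.

I therefore need heavy-chain data from several unexposed people, and plenty of it, because such precursors can be rarer than one in a million sequences. My query will span the reverted D motif through the end of HCDR3, anchored there, with spacing intact and a wildcard at the undecided site. Mutated D positions can be germline or mature, and the V-D side can be anything. I'll begin with our loop length and broaden if necessary.

After collapsing each donor's clonotypes, I'll work out the share of matches for all twenty amino acids. The largest share wins, even if it is a third residue that costs us binding. I'll recount without each donor in turn and record any thin or unstable lead as uncertain.

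This choice has little direct evidence behind it, and one construct cannot cover everyone, so our hits should later face a panel of natural junctions.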